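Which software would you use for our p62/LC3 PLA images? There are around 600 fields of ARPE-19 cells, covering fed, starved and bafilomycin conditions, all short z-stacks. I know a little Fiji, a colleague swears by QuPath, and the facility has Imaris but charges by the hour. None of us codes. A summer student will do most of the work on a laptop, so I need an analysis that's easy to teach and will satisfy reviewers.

I'd use CellProfiler. It's free, needs no coding, handles 600 fields on a laptop, and saves the analysis as a pipeline that the student can rerun and reviewers can inspect. Its speckle-counting example is a good starting point.

Make maximum projections first, which is reasonable for short stacks of flat ARPE-19 cells. Fiji's batch processor can do this with a command captured by the recorder. In CellProfiler, find nuclei with IdentifyPrimaryObjects and grow cell outlines with IdentifySecondaryObjects, using a cell stain or cytoplasmic background. Without either, expand the nuclei by a fixed distance or report signal per nucleus for each field. Enhance the PLA speckles, detect them at roughly 0.3 to 1.5 µm diameter, converted to pixels, and assign them to cells with RelateObjects. Exclude cells touching the border.

Tune the pipeline on about 20 fields spanning all conditions and your negative controls, compare it with blinded hand counts, then lock the settings. Use one fixed dot threshold for images acquired identically, because automatic thresholds can find dots in empty controls and distort their areas. Save outline overlays so the student can check every batch.

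Pay particular attention to bafilomycin, where p62 and LC3 accumulate together and dots may grow larger without becoming more numerous. Export mean dot area, total PLA area and integrated intensity per cell from the unenhanced images as well, and turn off declumping and allow larger objects so the clumps aren't split or discarded. Labs differ on how well counts track clustering, so check count, area and intensity in fed and bafilomycin control fields before the full run, and make the one that separates them most reproducibly your primary readout. Record cell area too, since starvation can change it. For reviewers, show the individual cells but run statistics on independent experiments, and supply the pipeline and version number.

Fiji with Analyze Particles is a good alternative if results per field are enough, though per-cell batch analysis soon needs macro editing. Find Maxima alone loses dot size, so use it only if your controls show that counts capture the response. QuPath can also do the job, and I'd choose it if your colleague will set it up and supervise. I'd pay for Imaris only if dots overlap substantially in depth, and then just to check a subset in 3D.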